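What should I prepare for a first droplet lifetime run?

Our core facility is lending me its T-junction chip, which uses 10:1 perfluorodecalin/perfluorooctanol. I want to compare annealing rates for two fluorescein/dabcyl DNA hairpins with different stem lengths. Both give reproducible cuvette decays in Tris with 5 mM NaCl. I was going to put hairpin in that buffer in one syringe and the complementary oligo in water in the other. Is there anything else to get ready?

Remake both syringes in 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2. With that oil, low salt can warp a hairpin's decay however well it behaves in a cuvette, and your water stream would lower the salt further. You could mistake the distortion for annealing.

Before measuring rates, compare droplet and cuvette lifetimes and amplitudes for each hairpin and its duplex in the new buffer. Only one hairpin system underpins the 150 mM figure, so if they differ, add salt in both formats until they match.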